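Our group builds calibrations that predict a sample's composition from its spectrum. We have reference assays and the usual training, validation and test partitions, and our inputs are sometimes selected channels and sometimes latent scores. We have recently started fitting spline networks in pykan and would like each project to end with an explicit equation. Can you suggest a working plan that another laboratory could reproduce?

Because the equation is your product, include a model that is a formula from the start. Train with power, Chebyshev or Gaussian radial edges, choosing among them by cross-validation. Set the seed before creating weights, map inputs to [−1, 1] from training ranges, and clip and flag excursions. The expression may be longer, but it avoids symbolic conversion, whose outcome can vary drastically even with a fixed seed and a reproducible network. The benefit appears greatest with individual channels. Evidence is limited, so compare both routes yourselves.

For the spline route, one conversion per seed hides that variation. Use about ten seeds and repeat at least three, including the weakest and the intended winner, about six times across shared and new processes. Verify that the networks agree. Always forward the entire training set just before conversion, refit constants together for about 200 steps without sparsity, and store the equation.

Compare validation accuracy, length and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², for equation outputs e and network outputs n. Treat fidelity below roughly 0.5 as failure. Select before testing, and publish the coefficients with separate within-seed and between-seed summaries.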